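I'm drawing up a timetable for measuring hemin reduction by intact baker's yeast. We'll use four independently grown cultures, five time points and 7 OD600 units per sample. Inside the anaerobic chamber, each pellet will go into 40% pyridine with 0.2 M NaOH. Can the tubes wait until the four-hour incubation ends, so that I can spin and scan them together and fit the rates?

Replication is the usual concern with fitted rates, and your four independent cultures take care of it. The wait matters more, because it leaves cells in a strong chemical for unequal periods. Injury that builds during an exposure can resemble a real biological pattern. For instance, pheromone plus sorbitol kills many yeast, for unknown reasons, and the dead ones look like a separate signalling population.

In your tubes, 40% pyridine will make the ferrous signal increase, probably as ruptured cells give up reductants. Reduction will be overstated, and because the earliest samples wait longest, the slope could even be flattened. There is no established correction.

Process each time point as it comes, and lower the pyridine that touches the cells, since 10–20% is fairly stable even with NaOH. Allow 1–2 minutes in 600 µL of 10% pyridine in 0.2 M NaOH, followed by an immediate spin. Then mix 500 µL of cell-free supernatant with 125 µL of phosphate-buffered saline and 375 µL of your 40% reagent to reach 20%, seal, and scan within 15 minutes.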